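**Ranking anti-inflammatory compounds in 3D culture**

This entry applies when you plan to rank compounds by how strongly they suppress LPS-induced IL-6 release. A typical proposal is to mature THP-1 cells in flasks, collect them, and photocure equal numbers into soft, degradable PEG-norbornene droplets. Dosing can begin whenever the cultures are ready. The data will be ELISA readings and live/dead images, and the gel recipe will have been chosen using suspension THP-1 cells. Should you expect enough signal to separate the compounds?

The signal may be weak, because equal numbers cast do not guarantee enough living cells. Flask-matured macrophages can survive poorly in photocured PEG even when the recipe suits monocytes. Laboratories disagree on this outcome, and there is no established loss to correct for.

1. Encapsulate the cells as monocytes. This matters most, as it removes the need to harvest macrophages or cure gel around them.
2. Differentiate for 72 hours in 200 nM PMA, using 500 µL of medium per gel. Leave some gels untreated as a marker baseline.
3. Read live/dead images on days 1, 3 and 7 to establish survival in your hands. Include compound-treated gels once dosing starts, since cell death can resemble IL-6 suppression.
4. Release cells from four extra gels with collagenase and measure CD11b and CD68 against the baseline and flask-matured cells. The ranking is meant to describe macrophages, so their identity needs confirming.
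5. Wash twice before dosing and stimulation to limit PMA carryover.

Rank the compounds only once vehicle gels contain viable, differentiated cells that respond clearly to LPS.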